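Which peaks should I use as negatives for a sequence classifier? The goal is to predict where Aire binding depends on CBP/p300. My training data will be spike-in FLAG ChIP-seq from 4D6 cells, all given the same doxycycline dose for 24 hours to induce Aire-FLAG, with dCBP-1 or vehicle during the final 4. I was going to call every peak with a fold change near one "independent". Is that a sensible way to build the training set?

The shared doxycycline dose stands out, because it needn't give equal protein. In 4D6 cells, 24 hours of dCBP-1 slightly increases inducible Gal4DBD-CTT, a fusion bearing Aire's tail, and your pulse might increase Aire. Whether a surplus hides weaker binding is unproven, but spike-ins cannot correct for it. First run triplicate quantitative immunoblots of whole-cell and nuclear Aire on your schedule. Keep the doses if levels agree. If the degrader arm runs high, titrate its doxycycline down, starting at 0.55 μg/ml against 1 μg/ml for vehicle. Take your negatives only from matched cultures.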